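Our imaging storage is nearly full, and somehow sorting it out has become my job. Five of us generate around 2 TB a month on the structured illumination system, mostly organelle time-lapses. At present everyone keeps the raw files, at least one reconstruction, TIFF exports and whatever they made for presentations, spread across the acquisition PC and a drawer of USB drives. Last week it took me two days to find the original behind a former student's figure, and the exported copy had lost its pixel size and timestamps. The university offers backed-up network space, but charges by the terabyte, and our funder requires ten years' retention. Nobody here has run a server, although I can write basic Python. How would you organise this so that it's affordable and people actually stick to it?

I'd keep one authoritative copy of each raw acquisition on university storage and treat most derivatives as temporary. At your current rate you'd accumulate 240 TB in ten years, so ask IT about a cheaper tape or cold archive tier. Don't run your own server.

1. Give each experiment a folder named by date, person and experiment ID, with a short README template.
2. Keep native raw files, reconstruction settings, calibration files (OTFs) and software versions. Retain reconstructions long term only when they support published results.
3. Schedule a nightly Python script to copy new folders, verify checksums and add their paths, pixel sizes and frame intervals to a searchable index.
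4. Clear verified files from the acquisition PC after 30 days, and archive inactive experiments after six months, using lossless compression.
5. Agree which failed acquisitions can be deleted under your funder's rules.
6. Export as OME-TIFF, check that the metadata survives, and record the experiment ID with every figure.

If there's no archive tier, price cloud cold storage through IT, including retrieval fees. Published datasets can go to the BioImage Archive for free.

Start with new data, then tackle the USB drawer, published work first. People will comply if saving in the right folder is their only daily job. Have your PI make archiving a condition of submitting papers and leaving the lab.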